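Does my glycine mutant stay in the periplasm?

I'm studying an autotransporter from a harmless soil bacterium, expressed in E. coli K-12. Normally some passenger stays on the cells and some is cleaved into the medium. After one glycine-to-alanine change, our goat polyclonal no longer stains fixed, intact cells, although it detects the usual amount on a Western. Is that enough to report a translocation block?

Best answer: The usual reading is that a band without staining means trapped protein, but that assumes the serum recognizes the folded mutant. Your Western only tests the denatured form. One replacement can erase polyclonal staining of an exported, functional passenger, probably through a conformational change. Support for this is narrow and involves cysteines, so test your own case.

Since your passenger is shed, blot filtered, precipitated medium. Correctly cleaved product without lysis supports export.

Also shave unfixed cells (10^9/mL, 37°C), beginning with 20 µg/mL proteinase K. Pick a time that clears wild-type passenger and leaves a protease-sensitive periplasmic protein intact, then stop and blot against untreated cells.

Finally, tag both versions with triple FLAG near the passenger's C terminus, away from the glycine. Check expression and co-stain, including untagged and export-defective controls in the same strain.

Exposure by one route, ideally two, means export. Report a block only if all three are negative and permeabilization makes the protein digestible. Report contradictions as unresolved.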